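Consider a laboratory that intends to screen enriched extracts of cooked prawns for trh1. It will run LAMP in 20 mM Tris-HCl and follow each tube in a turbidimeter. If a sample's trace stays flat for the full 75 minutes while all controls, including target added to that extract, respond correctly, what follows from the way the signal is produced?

Each nucleotide added to DNA releases one pyrophosphate, which precipitates with magnesium and clouds the tube. Turbidity therefore rises as product accumulates.

Synthesis also releases acid. Low-buffer assays with a pH dye need that acid to overcome the buffering, and in shrimp extracts they can leave trh1 amplification without clear colour.

Here the reaction is buffered and the instrument measures precipitate, so no step between product and signal requires a pH change. With valid controls, a flat trace means no detectable amplification. Record trh1 as not detected, with no extra confirmation.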